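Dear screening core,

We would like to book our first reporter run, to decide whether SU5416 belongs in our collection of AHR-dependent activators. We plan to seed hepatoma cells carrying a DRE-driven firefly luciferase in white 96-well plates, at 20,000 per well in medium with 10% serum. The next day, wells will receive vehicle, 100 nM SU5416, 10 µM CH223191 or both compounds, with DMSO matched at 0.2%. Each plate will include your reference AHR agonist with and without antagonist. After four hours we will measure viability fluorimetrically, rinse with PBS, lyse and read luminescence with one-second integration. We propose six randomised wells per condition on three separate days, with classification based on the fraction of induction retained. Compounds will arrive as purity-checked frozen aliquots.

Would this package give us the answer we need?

Your classification rests on what each compound does in the well, so I considered their side activities. SU5416 is coloured and inhibits kinases, but at 100 nM for four hours, with a rinse before lysis, substantial optical interference or toxicity is unlikely. It could conceivably stabilise luciferase, although that would struggle to mimic strong induction so quickly. Serum will bind some compound, but induction over vehicle will show whether enough remains available. The viability reagent is present in every condition and is largely washed away, while matched DMSO accounts for any weak solvent effect on AHR.

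CH223191 is the harder problem, because it is a ligand-selective antagonist. It blocks dioxin-like halogenated agonists well, but can be much less effective against other structural classes that activate the same receptor. SU5416 is a pyrrole-substituted oxindole, so you cannot assume that it will be blocked, even with a hundredfold excess of antagonist. Findings on how well CH223191 blocks SU5416 vary from lab to lab. Our reference agonist would show that CH223191 works against that particular ligand, without establishing that it works against yours.

The two possible outcomes therefore carry unequal weight. Strong suppression with preserved viability would support AHR dependence. Retained induction could mean either an AHR-independent signal or genuine AHR activation that this antagonist fails to prevent. Scoring the fraction retained would treat these as the same result, and you could exclude a true activator with every control looking perfect. Raising the antagonist concentration would add solubility and off-target concerns without settling the question.

I would book the run with one change: test vehicle, SU5416 and the reference agonist in AHR-knockout cells of the same reporter background alongside the parental cells, and base the classification on that comparison. Loss of both responses, with basal luciferase still measurable, would justify inclusion whatever CH223191 does. I cannot be sure that SU5416 will escape the antagonist in your cells, but I am confident that the risk is too large to exclude it on antagonist data alone.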